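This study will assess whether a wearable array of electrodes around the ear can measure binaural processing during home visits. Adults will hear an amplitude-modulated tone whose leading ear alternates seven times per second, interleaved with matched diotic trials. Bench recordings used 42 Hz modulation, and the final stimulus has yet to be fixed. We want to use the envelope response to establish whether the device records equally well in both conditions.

Modulation will be set to 84 Hz, where harmonics of the alternation response should have faded. At 42 Hz, the sixth harmonic shares the envelope bin and may inflate it, even though isolated phase changes cause suppression. Unequal amplitudes could then be wrongly blamed on the device.

We will average complex spectra over epochs of whole switching cycles and compare 84 Hz magnitudes within participants. Because evidence for this array is lacking, we will inspect 77 and 91 Hz. If peaks there rival the between-condition difference, nonharmonic noise and rejection rates will determine quality instead.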